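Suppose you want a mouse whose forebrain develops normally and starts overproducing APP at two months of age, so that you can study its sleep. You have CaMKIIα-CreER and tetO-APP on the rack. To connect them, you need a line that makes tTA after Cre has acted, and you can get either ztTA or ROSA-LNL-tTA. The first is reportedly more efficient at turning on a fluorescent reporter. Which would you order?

Most of you will pick ztTA, and for a reporter experiment that would be sensible. Put it in this cross, though, and after tamoxifen you will find no detectable human APP in the cortex. The reason is unknown. Order ROSA-LNL-tTA, which gives two to three times the endogenous amount of total APP in cortex and hippocampus. You would make the same choice with Thy1-CreER.

Notice that the reporter told you about a different responder. So whenever you assemble a new combination, measure the protein you actually want before you fill the room with cages. Take about four induced and four uninduced triple transgenics, and collect cortex two weeks after the first injection. Blot with 6E10, which recognizes human APP, and include a positive lysate and nontransgenic lysates. Then use Y188 for total APP, divide by GAPDH, and divide again by the mean ratio in the nontransgenics. That is your fold expression. If the human band appears only with tamoxifen and the level is enough for your sleep study, expand the colony.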